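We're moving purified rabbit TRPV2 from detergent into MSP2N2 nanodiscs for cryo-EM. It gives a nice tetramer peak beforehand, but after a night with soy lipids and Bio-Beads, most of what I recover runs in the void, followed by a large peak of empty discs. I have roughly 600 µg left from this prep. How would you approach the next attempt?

TRPV2 is probably aggregating during detergent removal, so I'd screen conditions with about 50 µg each before committing the rest.

1. Check that the remaining protein is still tetrameric, and solubilize the lipids in detergent until clear.
2. Try tetramer:MSP2N2:lipid ratios near 1:4:100, 1:4:200 and 1:4:400. Excess lipid makes liposomes that also run in the void, while too little promotes aggregation.
3. Incubate for an hour on ice, then add washed Bio-Beads in two or three portions at 4 °C, mixing gently. Sample at four hours and overnight, expecting LMNG to need longer than DDM.
4. Spin and compare by analytical SEC, using tryptophan fluorescence if available. Run the pellet, void and peaks on a gel.

Scale up whichever gives TRPV2 and MSP together ahead of the empty discs. If none does, freeze grids in detergent.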